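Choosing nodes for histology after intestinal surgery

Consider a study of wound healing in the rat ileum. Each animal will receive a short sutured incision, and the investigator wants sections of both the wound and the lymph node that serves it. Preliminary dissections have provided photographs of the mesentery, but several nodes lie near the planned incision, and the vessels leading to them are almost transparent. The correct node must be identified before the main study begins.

Inject black Chinese calligraphy ink beneath the serosa under anesthesia, and follow the darkening vessel. In mice, 10 µl stays local and marks the draining node within seconds. Other black suspensions are not equivalent: India ink and graphite remain at the site without visible drainage. Evans blue and Chicago blue at 2% do drain, but spread too widely to link one segment to its node. This ranking rests on qualitative mouse observations with one brand of each ink, so first check in a rat that the deposit stays compact and a node darkens promptly.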